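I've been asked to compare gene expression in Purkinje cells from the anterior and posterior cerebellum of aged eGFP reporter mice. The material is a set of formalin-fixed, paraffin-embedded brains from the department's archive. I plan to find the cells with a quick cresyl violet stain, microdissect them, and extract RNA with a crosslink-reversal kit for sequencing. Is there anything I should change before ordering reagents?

Reads from blocks like these come from RNA that formaldehyde has modified and linked to protein, and that processing and storage have broken into short pieces. I should expect modest yields and low integrity.

That cost is worth questioning when someone is about to fix fresh tissue solely to keep a bright reporter visible. With living mice, I would try sucrose perfusion and an overnight sucrose soak without fixative, then check visibility and RNA after dehydration. Bright eGFP microglia remain recognisable that way, with section RNA integrity numbers above 8.

But my brains are already in paraffin. There is no fixation left to avoid, and soaking them in sucrose would neither remove crosslinks nor mend RNA. Purkinje cells are also easy to recognise by size and position.

So I'll discard the exposed outer sections, dewax, stain and capture, then follow the kit's proteinase K, heating and DNase steps. I'll assess the fraction of RNA longer than 200 nucleotides and use a library preparation designed for fragmented input. I'm ordering the crosslink-reversal kit as planned.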